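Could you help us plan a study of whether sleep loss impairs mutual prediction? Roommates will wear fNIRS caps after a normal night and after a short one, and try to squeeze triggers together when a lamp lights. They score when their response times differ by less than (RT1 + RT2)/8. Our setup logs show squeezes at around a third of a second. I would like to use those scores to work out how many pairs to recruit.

Fix the game before estimating recruitment. Independent fast squeezes often satisfy your rule, so an apparent sleep effect could merely reflect more variable reactions. Replace each RT under 1.6 s with (exp(RT) − 1)/2.5, using seconds, in the margin only. Leave the gap and slower RTs unchanged. Tell roommates that hurrying makes scoring harder, without disclosing the equation or threshold. Because labs have had mixed results, test whether deliberate coordination now outscores racing in your hands, and tighten the fast margins if it does not. Then base recruitment on fresh pilot scores.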